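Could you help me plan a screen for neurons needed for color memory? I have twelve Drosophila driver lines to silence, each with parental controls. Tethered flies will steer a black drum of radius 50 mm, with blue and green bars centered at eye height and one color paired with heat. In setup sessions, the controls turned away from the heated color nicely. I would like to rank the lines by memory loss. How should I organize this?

First raise the bar centers to 20° above the eye's equator, with edges 8.8 and 28.9 mm above the eye, and fix every head level. On black, eye-level bars can leave even controls with almost no memory despite good heat avoidance, so your screen would have no loss to detect. The best angle may vary with strain, so confirm that parental controls score above zero with the heat off, using (safe time − punished time)/total time. Then keep that geometry, interleave each line with its controls, and rank the deficits.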